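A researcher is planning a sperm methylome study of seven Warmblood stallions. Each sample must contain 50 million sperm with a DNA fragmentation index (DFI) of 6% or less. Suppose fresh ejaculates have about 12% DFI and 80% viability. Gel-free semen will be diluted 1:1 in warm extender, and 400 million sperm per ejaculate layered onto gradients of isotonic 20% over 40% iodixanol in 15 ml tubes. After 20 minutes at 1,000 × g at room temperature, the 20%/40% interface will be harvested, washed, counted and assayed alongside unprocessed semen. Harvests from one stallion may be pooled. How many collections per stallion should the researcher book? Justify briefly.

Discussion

Start with yield. Obtaining 50 million sperm from 400 million requires 12.5% recovery after washing, which suggests one collection per stallion, or two pooled if recovery is poor. Pooling only averages DFI, however, so this arithmetic holds only if the gradient can lower 12% to 6%. That means changing the ratio of fragmented to intact sperm from 12:88 to 6:94, so fragmented cells must be recovered less than half as efficiently as intact ones.

Next consider whether there is a removable damaged population. With 20% of sperm nonviable, and fragmentation likely to be concentrated among them, discarding dead cells could plausibly achieve this. Damage from the spin is a lesser concern, because extended stallion semen generally tolerates 1,000 × g for 20 minutes over a cushion.

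The deciding issue is where the dead cells go. Isotonic 20% iodixanol has a density near 1.11 g/ml, and 40% is near 1.21 g/ml. The upper layer can hold back light debris and some immature cells, but fragmented DNA does not itself make a sperm buoyant. Sperm with leaky membranes admit the medium and tend to behave as denser particles, so they should cross the upper layer too. Removing them would require a lower layer that lets them sink while supporting live cells, and 40% is probably dense enough to stop most of both. The harvested interface therefore acts largely as a cushion, with a substantial risk that DFI stays near 12%. Additional collections would then supply more sperm that still fail the specification.

It is fairly unlikely that any number of collections will reliably qualify with this gradient. The researcher should switch to pelleting through a silane-coated silica colloid formulated for stallions, which retains many dead and abnormal sperm above the pellet, and provisionally book one collection per stallion. Because halving DFI is demanding even then, the first ejaculate should be checked for both yield and DFI before the other six bookings are confirmed.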